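A brightly coloured distractor keeps appearing at one spot on a screen, and viewers learn to ignore it. Those with the highest learning scores may just be the most distractible, since they have the most distraction to overcome.

Similarly, proteasomes cut peptides and sometimes rejoin the pieces. Short peptides yield a larger spliced share of distinct products, probably because end fragments feed splicing and ends make up more of them. Both scores reward a trait that nobody set out to measure.

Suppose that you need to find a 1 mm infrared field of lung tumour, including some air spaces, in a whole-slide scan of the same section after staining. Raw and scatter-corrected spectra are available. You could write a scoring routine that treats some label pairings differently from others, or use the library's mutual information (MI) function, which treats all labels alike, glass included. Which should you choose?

Candidate windows have an unintended trait as well, their mix of glass and tissue. Like distractibility or peptide ends, it can inflate the score, because MI accepts tissue over glass as a correspondence. The library function may therefore put your tumour on an unrelated margin. Since the true field contains air spaces, you cannot set edges aside as you would end fragments. Write the routine, using restricted mutual information to penalize tissue–background pairs softly and leave tissue pairs free.

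1. Mark background from raw integrated absorbance and from near-white pixels in the glass-corrected scan.
2. Match pixel sizes, and divide the foreground into eight spectral and ten stain clusters.
3. At each position, find the fractions of pixels that are background in both images (b) and in exactly one (m).
4. Maximize MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and the last term zero if b = 0.
5. Confirm that m is small and internal structures align.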